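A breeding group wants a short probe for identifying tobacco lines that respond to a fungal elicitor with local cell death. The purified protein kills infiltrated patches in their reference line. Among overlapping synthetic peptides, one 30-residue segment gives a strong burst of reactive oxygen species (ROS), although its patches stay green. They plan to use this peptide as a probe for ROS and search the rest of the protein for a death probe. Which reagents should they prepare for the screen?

Start from how a green patch arises. Death requires a recognized sequence, delivered in an effective form at a sufficient dose. A green patch means only that something was missing. Replacing the protein with a free peptide changed both the sequence and its form, and a form that triggers ROS can still fail to kill. The ROS segment may therefore be the death probe too.

To separate these causes, hold the sequence fixed and change its form. Express that segment behind a His tag and maltose-binding protein (MBP), purify it on nickel resin, and leave the carrier attached. Verify its mass. Titrate the full-length protein and choose a dose well above its half-maximal concentration, such as 1 µM if that lies in the tens of nanomolar.

Infiltrate the fusion, free peptide, identically purified MBP and full-length fusion at equal molarity. Score days two to five in three independent experiments. Evidence for this format effect covers one protein family, so let this comparison decide. If the segment's fusion kills and MBP does not, screen for death with that fusion and for ROS with the peptide.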